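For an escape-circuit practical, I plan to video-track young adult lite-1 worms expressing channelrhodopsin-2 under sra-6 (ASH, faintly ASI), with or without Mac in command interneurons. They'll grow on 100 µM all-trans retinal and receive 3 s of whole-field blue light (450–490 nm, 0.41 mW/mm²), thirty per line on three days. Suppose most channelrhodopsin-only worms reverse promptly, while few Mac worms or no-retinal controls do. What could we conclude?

If I imagine this result misleading me despite clean controls, where did it go wrong? The no-retinal worms show that reversal needs a working opsin, but they can't tell me which cell responded. ASI also carries channelrhodopsin, and whole-field light reaches it. To overturn the reading, though, faintly expressing ASI would have to supply much of the drive for a prompt escape. ASI mainly modulates behaviour and tends to suppress reversals, whereas ASH is a nociceptor that synapses directly onto backward command interneurons. I think ASI is very unlikely to explain this.

The other blind spot is that withholding retinal disables both opsins, so it can't show that the Mac line was capable of reversing. Weaker channelrhodopsin expression or damaged interneurons could mimic inhibition. But either defect would have to be severe to nearly abolish such a robust response, and there is a simpler explanation: Mac's broad absorption extends into the blue, so the same pulse should drive this outward proton pump while exciting ASH. Using the same channelrhodopsin transgene in both lines, and checking that Mac worms back away from a head touch under dim red light, would cover this cheaply.

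I would conclude that activating the sra-6 neurons, almost certainly through ASH, triggers reversal, and that simultaneously inhibiting the command interneurons suppresses it. That supports their role downstream of ASH in the escape circuit, although it doesn't identify which interneuron matters or prove a direct connection.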